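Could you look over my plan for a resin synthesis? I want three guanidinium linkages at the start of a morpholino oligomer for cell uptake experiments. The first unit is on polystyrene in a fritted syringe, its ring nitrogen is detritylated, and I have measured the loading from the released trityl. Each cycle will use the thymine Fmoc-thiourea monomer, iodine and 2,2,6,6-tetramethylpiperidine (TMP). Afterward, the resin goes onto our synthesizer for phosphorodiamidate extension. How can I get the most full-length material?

Change the base to N-ethylmorpholine before your first cycle. Your resin carries a secondary amine, and TMP is not too hindered to compete with it. Activated monomer would be lost as TMP adducts, leaving chains unextended, and trimming the TMP would not remove that competition.

N-ethylmorpholine cannot trap the carbodiimide as a stable guanidine. Be generous with it, starting around 10–20 equivalents per thiourea, since the excess helps coupling and Fmoc survives. Swell the resin in dichloromethane, then add iodine, base and lastly monomer. Keep these cycles manual, because sulfur can clog tubing.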